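**Check for loss of heterozygosity before interpreting a gene deletion**

In a heterozygous diploid yeast, deleting both copies of a gene can yield only clones with loss of heterozygosity (LOH) across most of the target chromosome. PCR confirmation of the deletion misses this. Such nulls, even when they agree, establish neither that the parent can live without the gene nor that the deletion causes their phenotype. Compare their genomes with the parent's before drawing either conclusion.

For an affected gene, expect scarce nulls with large LOH, while allele replacements usually lack it. This is not a like-for-like comparison, because editing method, parent strain and clone screening could also explain the difference. Possibly only cells with LOH survive the deletion. Alternatively, construction itself may produce LOH, through break repair or recombination that makes the deletion homozygous.

This pattern occurs at *KSR1* in SC5314-derived *Candida albicans*. Check before assuming that other genes or heterozygous diploids escape it. The usual PCR approach needs no LOH check in haploid or fully homozygous strains, although suppressors and aneuploidy still matter.

Anyone using nulls in a heterozygous strain should first genotype a few parental heterozygous sites beside the gene and along both chromosome arms. Include the parent, every null and unscreened control clones edited by the same method.

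Then confirm the strains you intend to use, including inherited ones:

1. Sequence each genome alongside its immediate parent.
2. At parental heterozygous sites, plot alternate reads divided by total reads. Runs shifting from about 0.5 to 0 or 1 indicate LOH. Inspect the gene's flanks for short tracts.
3. Estimate copy number in 500-base windows as 2 × mean window depth / median nuclear depth. This separates copy-neutral LOH from chromosome loss.

If any nulls retain parental heterozygosity and lack other suspect changes, use those. When controls also show LOH, first try changing the method or screening more clones. LOH confined to nulls leaves essentiality unresolved, and the first thing to try is a conditional shut-off in a verified heterozygous background.

For studying function, sequenced single-allele deletions and partial-function alleles are workable, although they do not reveal the effect of complete loss.

By default, sequence before you phenotype, and base conclusions on strains that keep the parent's heterozygosity. Report nulls with large LOH as viable in that altered background, and treat their phenotypes as confounded.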